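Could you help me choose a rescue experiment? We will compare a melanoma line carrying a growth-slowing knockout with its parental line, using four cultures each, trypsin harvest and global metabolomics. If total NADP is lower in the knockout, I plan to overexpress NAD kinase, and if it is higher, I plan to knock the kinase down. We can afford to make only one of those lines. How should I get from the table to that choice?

Confirm the direction before ordering either construct. An untargeted table can invert an NADP pool change, which would send you to the wrong experiment. This is known from one case in lung cancer cells, so your melanoma line needs checking. Trypsinizing before quenching is a possible cause, but it is unproven, and dropping trypsin alone is no guarantee.

Start new knockout and parental cultures, with five of each as a workable number. Give them two PBS washes and quench them undetached on dry ice, in acidified 2:2:1 acetonitrile:methanol:water plus 15N5-ADP as internal standard. Bring the extract promptly to pH 8 to spare NADPH, adding 3 volumes of 2 M ammonium bicarbonate per 22. Do three rounds of freeze-thawing and sonication, then centrifuge, keeping everything on ice. Run targeted LC-MS with a calibration curve for each form, and compare the summed pool with your table, both per cell.

If they disagree, spike each form into both groups at extraction. Should unequal recovery be able to explain the targeted result, claim no direction and postpone the construct. Otherwise, choose by the targeted result and report any discrepancy.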